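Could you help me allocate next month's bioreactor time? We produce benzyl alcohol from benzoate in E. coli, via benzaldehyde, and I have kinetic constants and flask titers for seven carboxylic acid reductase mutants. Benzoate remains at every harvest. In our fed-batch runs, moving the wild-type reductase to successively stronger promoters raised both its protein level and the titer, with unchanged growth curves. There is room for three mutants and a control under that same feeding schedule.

I would run your three fastest mutants that also perform well in flasks.

With an aldehyde in the pathway, I first ask whether it is being made faster than the cells can dispose of it. When that happens, growth suffers, acid lingers, and it pays to include a much slower enzyme that holds its flask titer. Your promoter series answers the question. More reductase gave more alcohol at no cost to growth, under the actual production conditions, so the benzoate can reasonably be read as a shortage of activity.

Start by setting aside any mutant with poor flask growth or clearly low titer. Rank the others using v = kcat × S/(Km + S) at the benzoate levels you expect, and prefer those that also have high kcat/Km, in case the internal concentration is low.

Put the top three and wild type behind the same promoter, and keep your feed as it is. Sample alcohol, benzoate and biomass throughout, then repeat the highest producer to confirm the gain before you mutate it further.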